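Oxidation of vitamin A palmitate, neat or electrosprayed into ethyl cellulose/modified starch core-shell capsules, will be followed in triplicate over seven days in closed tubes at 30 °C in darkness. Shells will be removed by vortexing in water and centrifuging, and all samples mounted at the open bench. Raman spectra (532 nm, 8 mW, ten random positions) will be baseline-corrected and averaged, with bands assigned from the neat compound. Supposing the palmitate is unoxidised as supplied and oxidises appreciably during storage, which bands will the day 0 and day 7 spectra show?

Let's start with what scatters. The five conjugated double bonds give a far stronger Raman signal than the palmitate tail, so we are mainly watching the polyene, which is also where oxygen attacks.

Could vortexing and open-bench mounting put oxidation bands into day 0? We would need to convert a sizeable fraction within minutes, because epoxides and carbonyls scatter weakly beside the intact polyene. For a process taking days at 30 °C, that is unlikely with prompt handling in subdued light. The laser could also cause damage, but 532 nm lies well away from the absorption near 325 nm, and repeated scans of one spot would reveal it. Finally, water removes starch but leaves ethyl cellulose. Its weak bands may add to the C–H and C–O regions, but should not hide the main polyene band.

So at day 0 we expect intact palmitate in both preparations: a dominant C=C stretch near 1590 cm⁻¹, polyene bands around 1270–1285, 1200 and 1160, a methyl rock near 1010, CH₂ bending near 1440 and at most a weak ester carbonyl near 1740, with no appreciable oxidation bands.

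By day 7, oxidised samples should show weaker polyene bands relative to 1440, with broadening or new intensity around 1600–1730 from shorter conjugated systems and carbonyls. Weak epoxide features may appear around 1250–1280 and 800–900, though overlap makes them less diagnostic. All positions are approximate, and our clearest marker is the loss at 1590 against each preparation's own day 0.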